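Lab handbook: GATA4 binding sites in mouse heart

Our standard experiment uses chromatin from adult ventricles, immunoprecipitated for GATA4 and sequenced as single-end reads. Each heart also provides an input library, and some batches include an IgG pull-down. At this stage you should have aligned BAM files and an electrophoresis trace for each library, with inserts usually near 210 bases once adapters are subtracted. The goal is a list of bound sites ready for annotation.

Do not accept the run with input until you have compared it with a run without. MACS2 judges coverage against the larger of the genome-wide rate and local rates. Supplying a control makes it take those local rates from the control instead of the surrounding 10 kb of the ChIP. Where a sparse or uneven input understates the ChIP background, noise passes, and the list can grow severalfold.

1. Set `--nomodel --extsize` to your measured insert size. A short automatic estimate can itself multiply the calls.
2. Run `macs2 callpeak -t gata4.bam -c input.bam -g mm --nomodel --extsize 210 -q 0.05 -n input`. Under new output names, repeat without `-c`, and with IgG if available. Change nothing else, so that differences are due to the control.
3. Remove blacklisted regions from every list, then compare counts and overlaps. A control that multiplies the count is suspect.
4. Repeat at `-q 0.01`, because a steep fall exposes borderline calls. For human hearts, also compare `-g 2.45e9` with `-g 2.7e9`.
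5. Separate shared peaks from those unique to each run. For each group, compare summit coverage with flanking ChIP coverage, and GATA motif frequency with that in matched random regions. Spend most of your effort here, since strong shared peaks can carry a noisy list through overall quality checks.
6. If the control mostly adds flat, motif-poor peaks, take the no-control list and delete sites with an obvious matching pileup in the control. If it mostly removes artifacts or adds convincing sites, keep it.
7. Confirm that established targets such as Nppa remain, record every run's count, and process all hearts alike so that they stay comparable.

The evidence for this precaution is narrow and does not show that omitting input is generally better. Good input remains important for broad marks and amplified genomes.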